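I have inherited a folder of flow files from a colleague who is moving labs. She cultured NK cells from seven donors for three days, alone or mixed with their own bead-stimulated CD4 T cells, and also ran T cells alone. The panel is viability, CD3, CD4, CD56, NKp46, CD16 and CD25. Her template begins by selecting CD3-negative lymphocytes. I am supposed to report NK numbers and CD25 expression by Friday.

That first gate worries me. These NK cells spent days touching activated T cells, so some may be wearing borrowed CD3 and a little CD4. I would undercount the mixed wells and probably lose the very cells whose CD25 responded.

There was no tracking dye, so I need positive identification. I'll draw a tight live singlet gate, then take CD56+ cells with either NKp46 or CD16. CD56 by itself would let in some activated T cells, and demanding CD16 would cost me NK cells.

CD3 versus CD4 comes last. My reference is the T cell population within each mixed well: equally bright events go, and dim ones stay. Anything bright for both lineages is a likely conjugate. I'll take counts and CD25 from this gate throughout, and tabulate 1 − (strict/inclusive) by donor.

This dye-free approach is not well validated, so I'll check how many events it admits from the T-only wells. For the repeat, I'll label the NK cells before mixing and harvest with EDTA.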